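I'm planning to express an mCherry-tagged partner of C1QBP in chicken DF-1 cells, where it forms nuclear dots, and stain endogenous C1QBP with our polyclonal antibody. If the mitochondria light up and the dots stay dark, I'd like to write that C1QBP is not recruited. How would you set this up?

Test that antibody in the dots first. One C1QBP polyclonal stains an overexpressed fusion elsewhere yet misses its nuclear puncta, for unknown reasons. Co-express your partner with chicken C1QBP residues 76–278 carrying N-terminal GFP, checking that your epitopes are retained. Use your own antibody and protocol with a far-red secondary, since staining a tag cannot substitute. Confirm that diffuse fusion stains, then inspect GFP-positive partner dots. If staining is enriched there, report your negative as "no detectable enrichment". If GFP never enters, the antibody remains unvalidated. If green dots go unstained, report endogenous recruitment as undetermined.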